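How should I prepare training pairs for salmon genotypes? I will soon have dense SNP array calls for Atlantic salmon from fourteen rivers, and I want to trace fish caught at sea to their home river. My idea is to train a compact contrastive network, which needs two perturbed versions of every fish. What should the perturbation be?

A quick run that only blanks out markers could make your rivers look harder to separate than they are. With a small encoder assigning dogs to clades, blanking leaves roughly fourfold more held-out errors than allele flipping, and blanking more heavily doesn't rescue it. That advantage isn't established for salmon or for subtler structure, so test it as you go.

Start with flipping as the main perturbation. For each version of a fish, draw a rate uniformly between almost zero and 0.99, and select markers at that rate. Selected homozygotes become heterozygotes, while selected heterozygotes become either homozygote with equal probability. Then blank markers at a separately drawn rate from the same range, and one-hot encode the three genotypes plus missing.

Build three models, using flips, blanks and the combination, and rerun each with different seeds. Predict the river of held-out reference fish from their three closest training fish. Keep flipping in the lead if it beats blanking by more than the seeds vary. If it doesn't, take whichever model traces rivers best.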